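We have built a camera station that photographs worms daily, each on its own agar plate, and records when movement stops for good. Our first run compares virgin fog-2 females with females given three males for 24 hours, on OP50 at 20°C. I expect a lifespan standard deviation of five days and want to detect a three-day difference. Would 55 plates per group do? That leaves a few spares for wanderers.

You need at least twice that, because only 40–45% of either group may die of old age. Wanderers drying on the wall should be rare. However, over half the virgins can rupture, extruding the intestine through the vulva. Brief mating nearly abolishes rupture, but about half the mated females then die from larvae hatching inside them.

For 80% power at two-sided 5% significance, you need 16 × (5/3)², or about 45, age-related deaths per group. Dividing by 0.40–0.45 gives 100–113 plates, and about 135 would be cautious. Add separate spares for failed matings.

Your camera will log all these fates as stopped movement, so define rupture beforehand and inspect each animal's final images to assign a day and cause. Tabulate causes by group, since matching totals can conceal different selection. Report lifespan as conditional on escaping rupture and hatching, then repeat the comparison counting both as deaths.

Experience is mixed across laboratories, so check these fractions on your station with a pilot followed to the last death. Stopping early could miss late ruptures.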